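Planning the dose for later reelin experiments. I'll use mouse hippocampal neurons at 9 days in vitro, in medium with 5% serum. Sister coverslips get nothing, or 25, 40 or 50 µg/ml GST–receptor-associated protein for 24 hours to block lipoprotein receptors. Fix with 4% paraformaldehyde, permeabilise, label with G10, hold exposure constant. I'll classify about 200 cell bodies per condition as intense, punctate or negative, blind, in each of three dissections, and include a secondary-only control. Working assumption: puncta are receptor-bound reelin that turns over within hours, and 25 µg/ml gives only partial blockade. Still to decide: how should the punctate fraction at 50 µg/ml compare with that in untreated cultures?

If this experiment gave you the wrong dose despite a clean secondary-only control, I would look first at what came in with the fusion protein. Untreated coverslips cannot separate receptor blockade from an effect of GST. However, GST has no established affinity for reelin or its receptors, and it would have to strip puncta or mask the G10 epitope at under 1 µM. That is unlikely, whereas competition by receptor-associated protein (RAP) is well established. Equimolar GST would be a reasonable addition to the later experiments, but its absence doesn't change the prediction.

The other hidden failure would be persistent staining despite successful blockade, because permeabilisation also reveals reelin internalised before treatment or being made by the cell. Old puncta would need to survive most of a day to conceal the effect. With your assumed turnover of hours, little should remain: an illustrative four-hour half-life leaves about 2% after 24 hours. Cells making reelin should mostly fall into your separate intense class. Blockade should also last, since 50 µg/ml is roughly 0.75 µM, a large reservoir relative to the receptors on a coverslip.

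You should therefore expect a clearly lower punctate fraction at 50 µg/ml than in untreated cultures, with more cells scored negative and the intense fraction roughly unchanged. If 25 µg/ml blocks only partly, it should give an intermediate value, with 40 µg/ml close to 50. The puncta need not disappear entirely. If 40 and 50 agree, you are probably near the plateau; otherwise, 50 µg/ml is your best tested dose.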